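Can a sample respond to a treatment that you haven't given it? Picture a fresh brain slice, awaiting a drug that makes neurons swallow a surface receptor. Some receptors are inside already, probably because the blade released the tissue's own peptide. Add your drug, and the change looks modest.

Now picture a trimmed-down enzyme that unwinds DNA although you have given it no ATP. Has it escaped the need for fuel? More probably it brought bound nucleotide through purification, even though its full-length counterpart did not. Both times, our zero records only what we pipetted, and the sample seems to have another supplier.

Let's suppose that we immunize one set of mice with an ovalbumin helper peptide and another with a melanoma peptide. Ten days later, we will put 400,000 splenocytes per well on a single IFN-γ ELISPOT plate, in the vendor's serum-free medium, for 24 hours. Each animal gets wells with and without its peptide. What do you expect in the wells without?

Before you say "nothing", ask who else could supply a stimulus. Serum-free media can contain proteins, and cells primed by one immunogen may respond to an ingredient, probably by cross-reactivity. As in the slice, the baseline would rise and the added peptide could look less effective. As with the two enzymes, a quiet neighbour would prove nothing. So the medium may fill one group's wells with spots, and tempt you to say that those cells were active in the mouse. This is known for ovalbumin helper peptide, though the evidence is slight.

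Our suspected supplier is outside the sample, so we needn't block it or dialyse it away. We can change the liquid. Splenocytes manage a 24-hour recall assay in base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics, and no serum or albumin. Divide every animal's cells between the two media, each with no, irrelevant and matching peptide. If the unexplained spots disappear in RPMI and the peptide response stays, attribute them to the medium and run both groups in RPMI.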